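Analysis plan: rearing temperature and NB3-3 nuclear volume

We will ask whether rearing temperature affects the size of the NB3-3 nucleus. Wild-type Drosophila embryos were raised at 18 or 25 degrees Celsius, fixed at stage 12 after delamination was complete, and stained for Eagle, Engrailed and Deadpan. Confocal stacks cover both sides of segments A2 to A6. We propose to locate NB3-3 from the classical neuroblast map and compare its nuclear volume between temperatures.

Images like these arise because neuroblasts delaminate in a repeating array, within which Eagle marks a small subset. Deadpan distinguishes neuroblasts from their progeny, and Engrailed marks the posterior cells.

Naming those cells by position fails in the thorax, where a fifth Eagle-positive neuroblast, provisionally NB3-4, takes the expected place of NB3-3 and Msh is needed to tell them apart. That cell also appears abdominally when Ubx, or both Ubx and abd-A, are lost. Our stacks contain only wild-type A2 to A6, where it is absent. The classical map therefore applies, and the existing stain is sufficient.

With temperature labels concealed, we will set aside Engrailed-positive NB7-3 and the NB6-4 glioblast. Of the two remaining Eagle-positive neuroblasts, we will take the one in row three, column three as NB3-3, with NB2-4 anterolateral to it. We will measure nuclear volume in the Deadpan channel, excluding nuclei cut by the stack boundary. Volumes will be averaged within each embryo, and we will report the difference between temperatures with a confidence interval, treating embryos as replicates.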